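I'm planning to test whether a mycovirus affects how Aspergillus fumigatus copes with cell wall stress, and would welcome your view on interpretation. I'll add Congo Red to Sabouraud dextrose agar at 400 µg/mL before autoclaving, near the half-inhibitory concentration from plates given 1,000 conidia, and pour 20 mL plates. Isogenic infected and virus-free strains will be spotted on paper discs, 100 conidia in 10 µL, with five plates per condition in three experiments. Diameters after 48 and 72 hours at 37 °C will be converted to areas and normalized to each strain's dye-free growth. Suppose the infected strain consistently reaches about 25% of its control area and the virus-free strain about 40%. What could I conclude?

Let's look at what our normalization has to cancel. Both strains meet the same autoclaved dye and the same paper, so any dye lost to heating or bound by cellulose changes the dose for both alike.

Inoculum needs more thought. We chose the concentration with 1,000 conidia but are testing 100, and fungal walls bind Congo Red, so sparse inocula can be more sensitive. If the infected stock had fewer viable conidia, it could suffer extra inhibition that dye-free plates wouldn't correct. But a tenfold reduction has apparently moved us only from around 50% to 40% of control, assuming a comparable calibration. To get from 40% to 25%, we would probably need a severalfold viability difference, recurring in every experiment. Ordinary counting error won't supply that.

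We should also ask whether slower baseline growth cancels. A proportional reduction in expansion rate largely does, whereas a lag or the disc's fixed diameter cancels imperfectly. Our areas correspond to about 50% and 63% of control diameter, however, and a gap that size at both times would need a large baseline difference, which we would see on the control plates.

So we can conclude that the infected strain is more sensitive to Congo Red under these conditions, with about 75% inhibition of area against 60%. Given isogenic strains, that supports the virus reducing tolerance of cell wall stress. It doesn't identify the wall component involved, or distinguish delayed germination from slower hyphal extension, though the growth between 48 and 72 hours will help with the latter.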